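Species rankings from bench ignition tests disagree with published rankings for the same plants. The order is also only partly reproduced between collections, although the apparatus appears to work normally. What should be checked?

Check the moisture and condition of the leaves first, since variable material best explains an order that shifts between collections. Differences in method are the likeliest reason for the remaining disagreement with published work. I would go through these in order:

1. Moisture may differ with season, weather and storage. Collect all species on the same morning, seal and cool them, test within a day, and measure moisture on a dry mass basis. If rank changes follow moisture changes, compare oven-dried material too.

2. The leaves may not be comparable, because age, sun exposure and site affect thickness and oil content. Take mature sun leaves from at least five to ten plants per species, and record thickness and leaf mass per area.

3. The ranks may be mostly noise. Plot means with confidence intervals, using plants as replicates. Species with similar times will swap places by chance, so group them. Record failures to ignite separately, as dropping them makes resistant species look more flammable. If grasses or similarly fine leaves flame as soon as they touch the heater, their times are too short to rank, so retest all species on mesh about 1 cm above it.

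4. The published test may measure something different. Compare heat flux, pilot flame, contact with the heater, sample mass, drying and the definition of ignition. Rankings from whole shoots, litter beds or combined indices often disagree with leaf ignition times, so use only studies with similar methods.

5. The apparatus may drift while appearing normal. Allow a fixed warm-up, shield it from draughts, randomise species order and run a reference, such as dried filter paper, throughout each session.

The quickest way to separate these is to collect about five species twice, including the worst offenders, and test half of each batch fresh. Oven-dry the other halves and test them together in one session. If only the dried rankings agree, moisture or session drift is responsible, and the reference will tell you which. If they still clearly differ, look at the plant material.

If your order becomes repeatable but still differs from the literature, report it as specific to your conditions, alongside the moisture data.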